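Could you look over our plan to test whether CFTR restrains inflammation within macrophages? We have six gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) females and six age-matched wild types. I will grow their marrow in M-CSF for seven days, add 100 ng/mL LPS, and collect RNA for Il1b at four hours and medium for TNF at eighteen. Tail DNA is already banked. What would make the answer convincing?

The usual approach is to confirm the genotype and compare cytokines, but a correct genotype does not make these cells CFTR-deficient. Their supposedly intestinal human transgene is expressed in macrophages. Its functional effect remains uncertain, so a normal response would leave your question unanswered.

Above all, change donors. Use nulls that are not gut-corrected, alongside wild-type littermates, and keep your stimulation schedule.

On day seven, reserve cells for protein and DNase-treated RNA. Run one qPCR within the disrupted mouse region and another that detects human CFTR. Your controls are wild-type macrophages, human epithelial cells expressing CFTR, and wells lacking reverse transcriptase.

If the second assay amplifies both species, a signal there with none in the mouse assay suggests the transgene. Sequence the product to exclude leftover mouse transcript. Provided both species amplify with similar efficiency, relative abundance is 2^(−ΔΔCt), where ΔCt is CFTR Ct minus reference Ct, and ΔΔCt is mutant ΔCt minus wild-type ΔCt.

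Finally, blot with an antibody against both mouse and human CFTR. Interpret TNF and Il1b once deficiency is established.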